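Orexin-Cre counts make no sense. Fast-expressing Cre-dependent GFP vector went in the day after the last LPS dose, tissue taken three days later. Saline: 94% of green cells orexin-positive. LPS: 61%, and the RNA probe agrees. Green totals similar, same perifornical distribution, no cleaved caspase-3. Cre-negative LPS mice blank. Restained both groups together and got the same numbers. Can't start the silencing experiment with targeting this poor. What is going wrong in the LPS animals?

Your targeting is probably fine. LPS is known to suppress orexin expression, so the green, orexin-negative cells are most likely orexin neurons that have dropped below detection. Cre protein can outlast the transcript or come from transcription too low to detect, so even cells already negative at injection may recombine the vector, after which GFP no longer depends on the orexin promoter.

That explains why peptide and RNA agree. Similar green totals and distribution argue against a newly labeled population or cell loss, and the blank Cre-negative mice argue against leak. The saline 94% is your better estimate of specificity.

I'd go ahead with the silencing experiment this way:

1. How long Cre lasts in these cells is uncertain, so stain for Cre protein alongside orexin peptide, and separately RNA, in both groups at your injection time. More Cre-positive, orexin-negative cells after LPS, with stable Cre totals, means you can keep your schedule with a fast silencing vector. If Cre counts fall, or you use AAV, inject about three weeks before LPS or saline. Verify that vector's specificity in the saline group.
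2. Meanwhile, count all orexin-positive cells in your existing sections. Suppression predicts fewer and dimmer cells after LPS, including among those without GFP. Costain for MCH, which should be essentially absent from green cells.
3. Collect a few mice labeled before LPS at your current time point and two to four weeks after LPS. Overlap that falls and recovers with stable green counts confirms suppression. If it stays low, check identity with Pdyn and Nptx2.

LPS also reduces orexin neuron activity, so silencing may have less effect in those animals. Include reporter-only controls under both treatments, and don't discard orexin-negative green cells or exclude LPS mice for low orexin overlap.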